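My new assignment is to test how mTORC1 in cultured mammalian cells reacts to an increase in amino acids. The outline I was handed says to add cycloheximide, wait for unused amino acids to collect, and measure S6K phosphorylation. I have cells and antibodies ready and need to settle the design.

Halting synthesis could activate mTORC1 another way, by depleting NPRL2 from its inhibitor GATOR1. When tagged and overexpressed, NPRL2 halves about every 15 minutes, though native turnover may be slower. I couldn't attribute the signal solely to amino acids.

Instead, I'll starve for 50 minutes, restore normal amino acids for 10 with serum and glucose steady, and compare phospho-T389/total S6K against mock-treated starved cells. If a translation block proves essential, I'll monitor NPRL2 and check whether amino acids and phosphorylation increase before it starts disappearing.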